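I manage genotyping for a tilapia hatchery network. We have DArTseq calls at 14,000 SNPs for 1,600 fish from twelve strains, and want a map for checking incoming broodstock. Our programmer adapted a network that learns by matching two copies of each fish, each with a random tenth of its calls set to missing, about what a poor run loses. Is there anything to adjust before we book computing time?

Your two copies agree exactly wherever both have a call. That may let the network recognize individual fish while learning little about strains. The mechanism is unconfirmed, but relying on missing calls alone can multiply misclassification by about four, and going far beyond a tenth will not repair it.

Ask your programmer to insert allele flipping ahead of the existing step. Each time a copy is made, choose q uniformly between 0 and 0.99 and alter each call with probability q. Either homozygote turns into a heterozygote, while a heterozygote turns into either homozygote with even odds. This far exceeds real DArTseq error, which is fine. Then remove calls at an independent rate from that same range, and supply four one-hot channels, one for missing. Other fish remain the negatives.

The supporting evidence is slim, so budget for masking only, flipping only and both, each with several seeds. Judge them by whether a withheld fish's three nearest training neighbors give its strain. Submit real broodstock genotypes unaltered.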